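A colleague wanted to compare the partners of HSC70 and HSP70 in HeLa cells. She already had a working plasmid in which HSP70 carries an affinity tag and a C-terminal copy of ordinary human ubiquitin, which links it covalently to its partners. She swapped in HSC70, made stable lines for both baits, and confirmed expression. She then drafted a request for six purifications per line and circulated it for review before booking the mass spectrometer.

Both baits should be rebuilt with K48R ubiquitin before she books anything. In a ubiquitin-activated interaction trap (UBAIT), wild-type ubiquitin can work well for HSP70 yet leave HSC70 with essentially no significant partners. Her comparison would make that failure look like biological specificity.

The probable cause is that lysine 48 of the fused ubiquitin seeds chains that send the bait and its catch to the proteasome. HSC70 normally helps deliver clients for degradation, which may explain its vulnerability. Arginine at that position cannot anchor a chain.

I recommend the following revision.

1. Put K48R in both fusions, including the one that already works.
2. Make matched controls lacking ubiquitin's last two glycines (ΔGG), along with a ubiquitin-only control.
3. Check by blot that each active bait forms a conjugate ladder and its ΔGG version does not.
4. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions. Six of each may miss most partners.
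5. Normalize to recovered bait, and impute missing values from the lowest 5% of intensities.
6. Divide mean active intensity by mean ΔGG intensity to get enrichment. Obtain p-values from 1,000 random label reassignments, and hold the false discovery rate at 5%.
7. Remove ubiquitin-only hits, look for HOP, HIP and HSP90 as positive controls, and favor partners that recur in independent experiments.
8. Repeat with a substrate-binding mutant, such as HSC70 V438F. Likely clients should drop out while major co-chaperones remain.

The evidence for this failure comes from one cell line, and degradation has been inferred without direct measurement. She could compare ladders from both ubiquitin variants with and without brief proteasome inhibition, although that diagnostic is untested. The recloning should go ahead in the meantime.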